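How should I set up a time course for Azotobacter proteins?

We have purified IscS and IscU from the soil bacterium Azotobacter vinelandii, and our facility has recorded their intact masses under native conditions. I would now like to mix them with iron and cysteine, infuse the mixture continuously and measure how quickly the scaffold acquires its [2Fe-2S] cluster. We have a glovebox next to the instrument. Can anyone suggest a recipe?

Best answer: Ask the facility to use 200 mM ammonium formate at pH 8.0. Their default is probably ammonium acetate, which sprays well but inhibits IscS-driven assembly. Your reaction takes place in that liquid, so you could get excellent spectra of a badly slowed process. Formate also inhibits somewhat, and you need to find out how much for your proteins.

1. Exchange both proteins into deoxygenated formate buffer with oxygen below 2 ppm. Deplete IscU of zinc, which blocks iron binding.
2. Mix 10 µM IscU, 20 µM ferrous ammonium sulfate, 50 µM L-cysteine and 2 mM DTT, then start with 0.2 µM IscS.
3. Before spraying anything, follow this mixture anaerobically at 456 nm or by circular dichroism. Run a matching reaction in 50 mM Tris, 150 mM NaCl, pH 8.0. Convert absorbance using ε = A/(IscU concentration × path length). The initial slope in formate divided by that in Tris estimates the fraction of activity you retain.
4. Start a fresh reaction, infuse it immediately and note the dead time. Acquire for 25–30 minutes, plot cluster-bound IscU over total IscU signal, and compare that curve with the optical trace.
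5. Look for a gain of roughly 174–176 Da. A real cluster peak should move about 2 Da further with iron-57, or 4 Da with sulfur-34 cysteine. Peaks at +32 Da are sulfur adducts, which form even without iron.

If assembly seems slow, resist adding enzyme. Going much above one IscS per fifty IscU builds up those adducts and obscures the product. Begin below 15 µM IscU as well, since more can block the nebulizer, depending on your source.

Present your rates as comparisons within formate, without claiming that they apply in the cell. Your existing mass measurements can stand even if they were made in acetate, because they required no catalysis.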